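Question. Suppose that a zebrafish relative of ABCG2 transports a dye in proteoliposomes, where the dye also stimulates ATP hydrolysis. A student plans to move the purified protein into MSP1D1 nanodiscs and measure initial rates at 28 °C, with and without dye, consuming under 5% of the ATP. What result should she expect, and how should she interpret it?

Model answer. ATP depletion can be dismissed because so little is used. The important change is that the protein is being rehoused, which may alter its resting turnover. Stimulation means only that carrying something is quicker than cycling empty, and a new environment can overturn that inequality.

If discs accelerate the fish protein's resting turnover, the dye might stimulate less, do nothing or reduce the rate. The direction cannot be deduced, and a reduction could tempt her to relabel the dye a pure inhibitor.

Human ABCG2 gives grounds for suspicion. Transported topotecan stimulates it in liposomes but slows it in nanodiscs, probably by slowing closure, whereas estrone-3-sulfate drives even the high nanodisc rate upwards. She should therefore titrate the dye in both systems, with drug-free, known stimulator and known inhibitor controls, and compare absolute rates. A decrease that recurs in a second reconstitution should be read as a slower loaded cycle, which remains compatible with transport.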